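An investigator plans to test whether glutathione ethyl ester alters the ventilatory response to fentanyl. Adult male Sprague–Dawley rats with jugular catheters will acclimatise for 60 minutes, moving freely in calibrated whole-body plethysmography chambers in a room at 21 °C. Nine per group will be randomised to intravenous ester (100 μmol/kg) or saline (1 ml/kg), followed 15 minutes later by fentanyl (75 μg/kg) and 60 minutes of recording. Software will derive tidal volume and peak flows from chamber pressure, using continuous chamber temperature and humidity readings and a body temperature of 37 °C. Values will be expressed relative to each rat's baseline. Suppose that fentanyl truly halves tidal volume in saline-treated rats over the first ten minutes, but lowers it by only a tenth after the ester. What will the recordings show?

I start with the source of the signal, which is mainly the expansion of inspired air as it warms and humidifies. The software assumes 37 °C, so a real change in body temperature will appear as a change in volume. With a chamber in the low twenties, I estimate an error of roughly 6–7% per degree. A constant offset largely cancels against each rat's baseline, leaving only drift after dosing.

Fentanyl can shift temperature, and the ester might modify that shift, but an adult rat is unlikely to move more than roughly half a degree to a degree in ten minutes. A full degree would turn a true 50% of baseline into about 47–53%, or 90% into about 84–96%. Erasing the gap would require the groups to differ by many degrees. Drift matters more for small differences late in the hour.

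I also consider fentanyl's chest rigidity and airway narrowing, which add gas compression to the pressure signal. This could make depressed breaths look somewhat larger and particularly distort peak flows. However, compression is greatest at peak flow and small at the turning points that define tidal volume. Hiding this difference would take severe, sustained obstruction, whereas I expect mostly brief episodes, recognisable in the traces.

I expect the recordings to show the real effect. Over the first ten minutes, tidal volume should fall to about half of baseline after saline and stay near 90% after the ester, with errors of several percentage points.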